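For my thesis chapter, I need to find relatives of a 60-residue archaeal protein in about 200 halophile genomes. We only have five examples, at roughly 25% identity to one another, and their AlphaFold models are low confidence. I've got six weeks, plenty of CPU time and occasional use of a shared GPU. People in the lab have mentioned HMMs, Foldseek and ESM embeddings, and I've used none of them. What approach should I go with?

I would use profile HMMs, built up iteratively and checked against gene neighbourhood. They run quickly on CPUs, take a few days to learn and give E-values you can defend in a thesis. Foldseek is a weak first choice because it depends on reliable structures, and embedding scores are hard to calibrate with only five positives.

- In week one, build a protein database from the annotations plus ORFs of about 30 to 150 codons from all six frames, since genes this small are often missed. Run jackhmmer with each example against that and UniRef90 to collect more seeds.
- In week two, align the credible sequences with MAFFT L-INS-i, inspect the alignment, and run hmmbuild and hmmsearch. Leave out each original example in turn to see whether a profile built without it recovers it.
- In weeks three and four, add convincing hits and repeat for three to five rounds, or until nothing new appears. Start with an inclusion E-value of 0.001 and inspect hits up to about 1 by hand, looking for similar length, conserved residues and the same neighbouring genes.
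- Keep the last two weeks for checking apparent absences with tblastn, examining the expected locus in those genomes, and writing.

The main trap is that halophile proteins are rich in aspartate and glutamate, so a profile can drift towards unrelated acidic sequences. Leave HMMER's composition corrections on, search a shuffled copy of your database to gauge false positives, and save each round so you can step back.

If the search stalls, try HHpred with your alignment, as comparing profiles can reveal more distant relationships. Foldseek becomes worthwhile if rerunning ColabFold with your expanded alignment gives a confident fold, with pLDDT above about 70. Use the GPU for ESM-1b or ESM-2 embeddings if clear gaps remain, and treat those hits as leads that need support from gene context or conserved motifs. Average over residues and start with Manhattan or Euclidean distance on the unnormalized vectors. With ESM-1b, cosine can miss short, divergent relatives in a whole genome, possibly because it ignores vector length. This may not hold for every model or family, so try all three metrics and keep the one that best lets your five examples retrieve one another among a whole genome's ORFs, excluding self-matches.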